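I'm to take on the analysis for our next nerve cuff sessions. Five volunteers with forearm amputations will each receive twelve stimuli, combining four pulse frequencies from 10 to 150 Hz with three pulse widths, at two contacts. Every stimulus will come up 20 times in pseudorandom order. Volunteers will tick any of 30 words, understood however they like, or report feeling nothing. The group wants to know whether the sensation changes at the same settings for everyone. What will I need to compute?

My first instinct is to correlate word proportions between volunteers, but that can badly understate the agreement we care about. People tick different words for the same stimulation. If one goes from "knocking" to "humming" just where another goes from "twitching" to "prickling," their shared change sits in different columns. Subtracting each word's baseline would leave it there. With settings this far apart, I should expect words to share less than a fifth of their variance between people, and distances between stimuli to share most of theirs.

So I need distances within each volunteer before I compare anyone.

1. For each volunteer and contact, I'll tabulate how often each word is ticked for each stimulus, as a proportion of felt trials. Any stimulus unfelt on more than five of its 20 presentations comes out.
2. I can consolidate correlated words with a principal component analysis per person, keeping 95% of the variance, though this is optional.
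3. For every stimulus pair, I'll calculate d(a,b) = √Σₖ(x(a,k) − x(b,k))², summing over word proportions or component scores. This is indifferent to which columns changed.
4. I'll divide each contact's matrix by its maximum and average the volunteer's two matrices.
5. I'll keep the unique distances, 66 if all twelve stimuli survive, leaving out the diagonal because its zeros always match.
6. I'll calculate Pearson's r between corresponding distances for all ten pairs of volunteers.

Our frequencies straddle the sharp change between 20 and 50 Hz, which alone may supply much of the agreement. I'll therefore compare both word and distance correlations with shuffled stimulus labels, overall and within each cluster. Should neither beat chance, I'll look at split-half reliability before calling it disagreement. If distances beat words and chance only overall, I'll report a shared split, and if they also do so within clusters, I'll report shared fine structure.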